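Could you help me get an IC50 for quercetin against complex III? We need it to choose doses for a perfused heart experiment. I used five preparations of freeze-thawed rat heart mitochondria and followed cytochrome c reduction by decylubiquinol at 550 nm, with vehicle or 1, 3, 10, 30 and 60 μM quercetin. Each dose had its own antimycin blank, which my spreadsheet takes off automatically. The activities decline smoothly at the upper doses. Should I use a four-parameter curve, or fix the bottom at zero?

Before fitting anything, recover the rates with and without antimycin and find out which one quercetin moved. Quercetin is redox-active, so it may reduce cytochrome c, oxidize the quinol or shuttle electrons between them. Such reactions compete with the enzyme for substrates and need not run equally fast when it is blocked. Even your dose-matched blanks could therefore remove too much and produce a smooth curve without any inhibition.

1. For each preparation and dose, list the initial total rate T, the antimycin rate B, and S = T − B.
2. Calculate changes from that preparation's vehicle, with confidence intervals across the five preparations. Use ΔS = ΔT − ΔB to apportion the loss.
3. Make your main figure T, B and S against dose, in the same absolute units.
4. Read the curves together. Falling T with stable B supports inhibition. Steady T with rising B suggests interference. If T falls while B rises, both may contribute. A wide interval for ΔT leaves the question open.
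5. If B rises, omit the mitochondria and test quercetin with cytochrome c, with quinol, and with both. Negative results still allow a bypass that needs mitochondrial material.
6. Check oxygen consumption before concluding anything about catalysis, since a side reaction can also hide true inhibition.

Evidence for this artifact is limited and its mechanism is unsettled, so let your own curves show whether and where it begins. If you also assay complex I with ferricyanide, check for enzyme-free NADH oxidation there.

If B is stable and enzyme-free controls show no quercetin effect, fit S as usual. If B explains the decline, do not report an IC50 or base perfusion doses on it. Report that the antimycin-sensitive rate fell because the insensitive rate rose, which suggests nonspecific electron transfer and leaves inhibition unproven.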